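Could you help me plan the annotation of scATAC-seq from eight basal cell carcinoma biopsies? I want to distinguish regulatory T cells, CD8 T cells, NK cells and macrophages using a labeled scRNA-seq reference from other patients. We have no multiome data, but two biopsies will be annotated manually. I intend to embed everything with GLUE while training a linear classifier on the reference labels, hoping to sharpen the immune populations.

Leave the classifier out of training, because it makes GLUE's ATAC labels less accurate. Switching networks is unlikely to make it pay, as most show no clear benefit, with scDML a notable exception.

Integrate without labels, then give each ATAC cell the most common type among its 30 nearest RNA cells. Populations missing from the reference, perhaps including malignant cells, will still receive wrong names. Screening first with scGCN and inspecting its diffuse, low-confidence calls might help you catch them.

To give supervision a fair chance, hold out the two annotated biopsies. Run zero and a few positive loss weights over several seeds, and compare balanced accuracy using the same neighbor vote. Inspect confidence on ATAC-only populations too, since the added loss inflates it in roughly half of methods.

Is the unsupervised route certain to resolve your immune subsets? No. On difficult datasets, even the best method labels cells poorly, and your annotated biopsies will help reveal that.

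Go with unsupervised GLUE unless a positive weight wins beyond seed variation without overconfidence.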